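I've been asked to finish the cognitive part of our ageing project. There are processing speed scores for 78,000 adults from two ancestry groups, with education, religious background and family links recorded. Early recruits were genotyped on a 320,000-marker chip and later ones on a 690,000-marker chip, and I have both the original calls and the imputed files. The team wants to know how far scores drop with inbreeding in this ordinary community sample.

A person gets two matching alleles either because both parents passed down a segment from a shared ancestor or because a common allele simply turned up twice. The first route produces long runs of homozygosity (ROH), doubling up every rare variant inside. The second says little about rare variants, which appear to cause most inbreeding depression.

F_UNI mixes the two, so I'd expect its slope to be the F_ROH slope multiplied by about var(F_ROH)/var(F_UNI). In a largely outbred community, that could cost half the effect or more at any sample size. Choosing F_ROH is my main decision.

First, I'll set aside the imputed files, since the settings are validated for array calls. Each chip and ancestry combination gets its own analysis. I'll retain autosomal SNPs with minor allele frequency of 5% or more, discard SNPs and people exceeding 3% missingness, and skip linkage pruning.

Next comes PLINK:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

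Then I'll compute F_ROH = total ROH kb/3,000,000 and fit speed against it, age, sex and at least ten principal components. One sixteenth of the slope is the effect of having first-cousin parents. I should warn the team that the standard error, around residual SD/(√N × SD(F_ROH)), could be wide.

Labs disagree on how generally this advantage holds, so our data need to show it. Does F_UNI from `--ibc` weaken as predicted? Does F_ROH keep the signal when they share a model?

Afterwards I'll enter three terms simultaneously: the 1.5–5 Mb fraction, the fraction above 5 Mb, and the `--het` coefficient minus F_ROH. Matching ROH slopes with little left outside would reassure me. If only the longest runs matter, I'll suspect the social circumstances of recent consanguinity.

Last, I'll look for a straight trend across F_ROH bins and add religion and education, remembering that education may itself be affected. With very many siblings, I could also regress within-family score deviations on F_ROH deviations to gauge confounding.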